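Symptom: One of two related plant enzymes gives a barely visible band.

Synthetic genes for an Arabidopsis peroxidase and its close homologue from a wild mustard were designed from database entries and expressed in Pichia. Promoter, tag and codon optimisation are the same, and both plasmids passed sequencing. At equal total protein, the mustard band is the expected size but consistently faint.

Action: Verify the database protein before blaming the species, because plasmid sequencing only confirms the design. Full-length proteins can conceal errors. In RefSeq rhesus lymphocryptovirus gH, a probable in-frame misassembly near residue 614 removes a cysteine and severely reduces expression.

Find an independent mustard sequence, or sequence the gene from the plant. Align both versions with several homologues, checking every residue for lost cysteines, new prolines and mismatches beside gaps. Make any correction supported by reads and conservation, then blot both versions together. If the sequences agree, investigate transformation, solubility and real biological differences.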